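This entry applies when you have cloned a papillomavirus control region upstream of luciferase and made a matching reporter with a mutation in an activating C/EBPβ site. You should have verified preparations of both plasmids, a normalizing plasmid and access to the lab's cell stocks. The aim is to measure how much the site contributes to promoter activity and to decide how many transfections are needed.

1. Establish that the host supports activation through the site before assuming any effect size. This matters most. An HPV18 or HPV33 mutation that costs up to about fourfold in HeLa, keratinocytes or U2OS may do nothing in easily transfected C33A, however many replicates you run. C33A's shortage of the SWI/SNF ATPases BRM and BRG1 is a possible, untested cause. Blot for both, and for C/EBPβ's activating LAP and inhibitory LIP isoforms.

2. Pilot both reporters in your intended line beside HeLa, adding primary keratinocytes if available. The evidence is limited to transient reporters and differs between labs, so confirm the pattern in our stocks.

3. Include a known activating-site mutant as the positive control. Excess LAP stimulates the promoter even in C33A, perhaps indirectly, and repressive sites can still work there. Neither shows that an activating site functions.

4. Titrate the reporter from 25 to 200 ng per well in 96-well plates, holding the normalizer fixed. Divide the mutant's area under the normalized dose-response curve by the wild type's within each cell type, so that no single dose decides the answer.

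5. Calculate replication for each host, because effects and scatter differ. Use about n = 8(s/d)² + 2 independent experiments for 80% power at a two-sided 5% level, with s the pilot standard deviation of log2(mutant/wild type) and d the log2 effect sought. To claim no effect, set an equivalence margin beforehand and require the 90% confidence interval to lie within it.

6. Follow up a null result before calling the site dispensable. Confirm that the mutation abolishes binding in vitro and that the same plasmids differ in responsive cells. If both hold, report that the site's function depends on cell type.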